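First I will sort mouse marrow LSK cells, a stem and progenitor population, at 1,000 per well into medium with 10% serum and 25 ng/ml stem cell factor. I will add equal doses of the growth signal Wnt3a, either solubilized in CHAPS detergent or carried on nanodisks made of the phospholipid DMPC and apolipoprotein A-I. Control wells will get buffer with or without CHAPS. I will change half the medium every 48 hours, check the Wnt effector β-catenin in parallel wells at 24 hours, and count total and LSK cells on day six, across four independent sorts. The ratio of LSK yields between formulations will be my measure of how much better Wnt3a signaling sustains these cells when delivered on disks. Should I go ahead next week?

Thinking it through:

The day-six number is a count of lineage-negative cells carrying Sca-1 and c-Kit. It reflects division, survival and marker retention, so attributing a difference to Wnt3a requires that nothing else in the two preparations changes those processes unequally.

Detergent toxicity comes to mind first, because CHAPS could depress the denominator and flatter the disks. However, the buffer wells with and without CHAPS would expose that. Wnt3a also loses activity in culture medium, but both arms are fed on the same schedule, and better stability would be a legitimate benefit of disks. Counting noise seems manageable with 1,000 starting cells and comparisons paired within four sorts.

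That leaves the disks themselves, which appear only together with Wnt3a. Apolipoprotein A-I and DMPC form essentially a reconstituted high-density lipoprotein particle. Starting without cholesterol, it can draw cholesterol from cell membranes and also supply phospholipid. Membrane cholesterol influences growth factor receptor signaling and proliferation in blood progenitors, so the carrier could shift LSK yield with no Wnt attached. The serum already contains lipoproteins, which may soften this, but I cannot assume it cancels the effect of fresh disks added every 48 hours.

Would β-catenin settle the matter? A rise at 24 hours would show that the pathway responded, but not that this response caused the extra cells five days later. If disks alone doubled the yield and Wnt3a worked equally well in both forms, the ratio would be two, β-catenin would rise in both arms, and every planned control would look reassuring.

I would go ahead next week only after adding empty nanodisks, matched for lipid, protein and feeding schedule, to every sort and to the β-catenin wells. Then compare the gain of Wnt3a disks over empty disks with the gain of CHAPS-solubilized Wnt3a over CHAPS alone. I am unsure how large the carrier effect will be, but confident that the raw ratio risks crediting it to Wnt signaling.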